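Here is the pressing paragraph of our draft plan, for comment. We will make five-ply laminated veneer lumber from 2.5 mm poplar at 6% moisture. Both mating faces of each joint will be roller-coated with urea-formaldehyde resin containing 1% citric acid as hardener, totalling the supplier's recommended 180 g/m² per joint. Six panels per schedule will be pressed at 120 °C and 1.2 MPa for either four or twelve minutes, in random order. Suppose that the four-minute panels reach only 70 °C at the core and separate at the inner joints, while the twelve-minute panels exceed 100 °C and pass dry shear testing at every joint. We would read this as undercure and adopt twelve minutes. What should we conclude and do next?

Your reading turns on whether anything besides insufficient cure could open the inner joints at four minutes and leave them sound at twelve.

Too little glue is one candidate, since poplar is absorbent and your veneer is dry. However, the 180 g/m² is the recommended total for a joint, both faces are wetted, and the same spread holds in the longer schedule. Extra pressing would not restore resin that had soaked away, so starvation does not fit.

The hardener deserves a look because citric acid lowers the pH as soon as it is mixed, unlike a latent ammonium salt. The resin could therefore begin to gel before the press closes. But precured glue would also spoil the twelve-minute panels, and your random order makes it unlikely that all the older mix would go to one schedule. Nor can the dose be too weak to work at all, given that every joint passes after longer heating.

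Steam can also split a panel near its centre when the press opens. That needs a core hot enough to build vapour pressure above atmospheric, which 70 °C cannot do. Your hotter panels are the ones exposed to that risk, and they stay intact.

What remains is heat transfer. The stack is about 12.5 mm thick and warms from its faces, so the inner glue lines heat last. Urea-formaldehyde cures much more slowly at 70 °C than near 100 °C, and a core that only just reaches 70 °C has spent most of the cycle cooler still. The measured temperature, the position of the failures and the rescue by longer pressing all agree. Time and temperature change together here, but you need not separate them to choose a schedule.

If the results come out as you describe, I would be very confident that the four-minute panels were undercured. Twelve minutes would be shown to give adequate dry bonds in this layup, whether or not it is the shortest time that does. Adopt twelve minutes and proceed with the plan as written.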